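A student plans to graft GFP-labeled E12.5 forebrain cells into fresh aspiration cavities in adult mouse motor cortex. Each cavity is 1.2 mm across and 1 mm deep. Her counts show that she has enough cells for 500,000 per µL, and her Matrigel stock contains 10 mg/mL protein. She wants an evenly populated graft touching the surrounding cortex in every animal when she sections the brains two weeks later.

**1. What should she load into each cavity?**

She should suspend the cells in a cold mix of 1 part Matrigel and 4 parts medium, giving 2 mg/mL. After bleeding stops, she delivers π × 0.6² × 1 = 1.13 µL, plus about 0.5 µL as fluid is absorbed. She allows 10-30 minutes before coverslipping.

**2. Firm gels usually need 3-4 mg/mL. Would a 1:2 mix be safer?**

No. Although it reaches 3.3 mg/mL, mixes of 1:2 or 1:3 tend to produce grafts of unpredictable size that stand apart from the host in places. The 1:4 mix sets well enough to retain cells and fills more evenly. Support from the walls and packed cells is a plausible but untested reason.

**3. How can she confirm her choice?**

The evidence is thin and laboratories disagree, so she should try 1:3, 1:4 and 1:5 with her lot, scoring area, variability, evenness and gaps. She should separately compare vessel density with the opposite hemisphere, since 1:5 may yield smaller but better-vascularized grafts.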